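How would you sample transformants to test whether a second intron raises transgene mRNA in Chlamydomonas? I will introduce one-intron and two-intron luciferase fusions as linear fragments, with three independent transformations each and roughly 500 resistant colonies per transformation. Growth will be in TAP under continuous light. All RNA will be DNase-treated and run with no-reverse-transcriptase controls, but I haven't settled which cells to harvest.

Genomic DNA carryover comes to mind first, and your DNase step and controls already address it. What remains unknown is how much of the population produces any signal. A bulk reading is roughly the producing fraction times its mean output, plus background, so a small fraction leaves background in charge.

Random nuclear transformants of this alga are frequently mostly non-expressers. Harvest them wholesale and the second intron could appear to do nothing for mRNA even as luciferase rises. That explanation is likely but untested, and the problem isn't consistent across labs, so measure your fraction first.

From each transformation, grow about 160 random colonies for three days in 200 µL wells. Rank them by luciferase, less the parental signal, per unit of chlorophyll fluorescence. If only about a third or fewer are positive, harvest just the top five, expanding them apart and retesting because expression can fade quickly. Mix equal cell numbers, giving three independent pools per construct. Calculate 2^(−ΔΔCq) against the one-intron version, call it a top-expresser comparison, and report the positive fractions as a result of their own.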